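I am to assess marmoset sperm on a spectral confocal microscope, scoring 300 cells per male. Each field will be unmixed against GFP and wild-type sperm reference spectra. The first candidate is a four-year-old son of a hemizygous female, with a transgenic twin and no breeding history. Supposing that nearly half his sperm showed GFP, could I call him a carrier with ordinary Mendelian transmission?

Most people would ask about autofluorescence, but unmixing against wild-type sperm addresses that. What bothers me is using the whereabouts of a product to locate the DNA behind it. Anything that lasts long enough to move can accumulate where its gene has never been. In fetal muscle, H19 RNA forms convincing spots far from either copy of its gene, possibly by migration, and only staining the DNA exposes the mistake.

My glowing sperm could be as misleading as those spots. This male will have received blood stem cells from his twin, and their descendants might leave real GFP on sperm, though nobody has established that. A perfect spectrum would then help me certify a non-carrier. Nor is one half a reassuring fraction, since a true carrier's developing sperm share protein through cytoplasmic bridges.

By flow cytometry, a non-carrier with a transgenic littermate can appear about one-third positive while his sperm DNA is negative. That rests on very little evidence, and I can only suspect that microscopy behaves likewise. I could report fluorescence, but neither carriage nor transmission. To decide those, I'll freeze and thaw his cultured skin fibroblasts, allow at least five days' regrowth to deplete blood cells, and run PCR on them and his sperm beside known controls. I'll call him a carrier if both contain the transgene.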